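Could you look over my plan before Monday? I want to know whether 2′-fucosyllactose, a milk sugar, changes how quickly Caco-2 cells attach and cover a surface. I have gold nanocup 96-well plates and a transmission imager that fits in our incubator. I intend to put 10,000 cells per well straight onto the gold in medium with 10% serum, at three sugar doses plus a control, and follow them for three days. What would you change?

Coat the gold with polyethyleneimine (PEI) and seed 20,000 cells. The sensor detects only material near its surface, and positively charged PEI draws cells down and spreads them. Expect better attachment and signal than on bare gold with serum, poly-L-lysine or collagen IV. Your 10,000 cells are likely to give a sparse signal.

Give each well, including blanks, 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Wash twice with sterile water, because free PEI is toxic. Equilibrate with warm medium at each sugar dose, record a cell-free baseline, then replace it with 100 µL of matching medium containing the cells.

Image every 15 minutes for 72 hours in the channel most responsive to sucrose standards. Subtract the mean cell-free background from each pixel, and track covered area and amplitude. Confirm final coverage with crystal violet.

PEI might mask the sugar's effect, so repeat each dose in a few uncoated wells. Results differ between laboratories, so use those wells to check the gain on your plates too.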